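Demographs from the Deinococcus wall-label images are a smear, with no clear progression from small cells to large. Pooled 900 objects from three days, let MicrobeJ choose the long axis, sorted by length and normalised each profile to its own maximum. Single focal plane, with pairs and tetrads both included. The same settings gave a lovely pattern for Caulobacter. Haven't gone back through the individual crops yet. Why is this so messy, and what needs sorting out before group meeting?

The smear most likely comes from the analysis. A demograph assumes that each object is one cell, that length tracks age, and that the long axis means the same thing in every cell. Caulobacter satisfies all three. Your objects mix pairs and tetrads, and in nearly round ones MicrobeJ's axis is close to arbitrary. Deinococcus also divides in alternating perpendicular planes, so septa land all over the profile.

Start with the crops. Look at about 50, drawn from all three days, with outlines and axes overlaid. Check that septa are visible at all. If your label is BADA, it leaves even growing D. radiodurans septa essentially dark, so sisters can look like one cell and you'll need a membrane stain to orient and stage them. If outlines enclose different numbers of cells, separate pairs from tetrads and settle on one definition of a cell. If axes wander relative to the septa, orient them using the shared wall between sisters, by hand if necessary. Then order cells by how far the new septum has closed, since length changes too little to be a good clock.

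Next, check focus and scaling. A single plane misses or distorts tilted septa, so keep cells with a sharp outline and the division plane seen edge on, and record how many you exclude. Scaling each profile to its maximum amplifies noise in dim cells and lets any bright stretch of wall suppress a faint septum. Subtract background, divide by each day's median cell intensity, and plot the days separately before pooling.

For group meeting, if septa are visible, I'd make a montage ordered by stage (no new septum, early, late and closed), with counts for each day. Add a demograph of 50 to 100 consistently oriented cells from your best day if time allows, labelled as preliminary. The montage alone is a perfectly good result, and there's no need to rescue all 900 objects.

If the crops themselves show no clear stages, you need new images. Use exponential cells, Nile Red to outline the compartments, and z-stacks at 200 to 300 nm spacing. If your label is a D-amino acid, try a pulse of about five minutes, but stage cells from the Nile Red and use it to check whether your probe marks septa.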